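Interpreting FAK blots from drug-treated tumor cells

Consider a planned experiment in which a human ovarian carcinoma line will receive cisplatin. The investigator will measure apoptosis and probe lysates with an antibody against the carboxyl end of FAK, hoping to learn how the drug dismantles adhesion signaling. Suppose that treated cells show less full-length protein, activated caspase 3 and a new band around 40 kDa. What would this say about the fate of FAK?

It would show that FAK has declined, but would leave the origin of the small band open. Caspases can cleave FAK. However, etoposide-treated mouse embryonic fibroblasts give this very pattern by synthesizing FRNK, a protein identical to FAK's C-terminal region, from a separate transcript. FRNK also rises in etoposide-treated CT26 mouse colon carcinoma cells. Only about a third of cell lines induce it under genotoxic stress, so in a human line it is a possibility to check directly.

Begin with untreated cells, cisplatin alone, and cisplatin plus QVD-OPh, making sure that caspase activity really is suppressed. Blot each sample and test its RNA by RT-PCR for the FRNK-specific noncoding exon, using primers designed for the human gene. Read the two assays together.

- A band that resists the inhibitor, with induced transcript, points to FRNK.
- A band that disappears, with no transcript, points to caspase cleavage.
- A band that is partly reduced, with transcript, suggests that both contribute.
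- A resistant band with no transcript suggests another origin, such as a different protease.

Next, ask the central question of whether the band needs its supposed parent. Disrupt FAK upstream of the internal transcription unit while leaving that unit intact, as the exon 15 knockout does in mice. Verify that full-length FAK is gone, then apply cisplatin. If the band is still induced, it cannot be a FAK fragment, although its identity remains to be shown.

Finally, if the evidence favors FRNK, delete its specific noncoding region. Complete disappearance of the band, with FAK levels matching those of identically treated parental cells, confirms the assignment.

The investigator should map cleavage sites if the band requires FAK, and study its own transcript if it arises without FAK.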